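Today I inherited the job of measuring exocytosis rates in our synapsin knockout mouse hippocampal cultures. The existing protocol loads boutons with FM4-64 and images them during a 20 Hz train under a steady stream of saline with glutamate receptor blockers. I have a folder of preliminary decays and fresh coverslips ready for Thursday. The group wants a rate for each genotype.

What has to be true for dimming to count fusions? The dye must get away before the membrane comes back in. FM4-64 is slow to let go, and our stream only sweeps off molecules that already have. My measured rate would be roughly the true rate multiplied by the fraction escaping each time, so those preliminary decays may run slow.

On Thursday I'll add the cyclodextrin scavenger Captisol at 1 mM to the wash and to the reservoir feeding the baseline and all trains. It matters most during stimulation, when stained membrane is newly exposed.

Not every lab finds the same behavior, so I need my own evidence. For both genotypes, I'll compare FM4-64 with and without Captisol, then try FM2-10 with Captisol. If that quicker-dissociating dye still outruns FM4-64, I have more clearance work to do.

Once they agree, I'll subtract the signal left after a final 100 seconds at 20 Hz, normalize to baseline, and calculate fractional loss per second in 20-second windows. The old folder stays out of that analysis.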